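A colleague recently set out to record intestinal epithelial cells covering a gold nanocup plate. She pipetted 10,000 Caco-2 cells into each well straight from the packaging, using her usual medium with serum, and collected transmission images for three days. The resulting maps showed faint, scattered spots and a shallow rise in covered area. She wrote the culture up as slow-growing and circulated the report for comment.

Nanocups register only cell material lying very near the gold, so her faint maps may reflect loose attachment and too few cells. Serum alone is unlikely to give the best contact. She should repeat the run with polyethyleneimine, whose positive charge promotes spreading: 50 µL per well at 100 µg/mL, sterile, for two hours at 37°C. After washing twice with sterile water and taking a baseline in medium, she should seed 20,000 cells for a steadier signal. Findings differ among labs, so she should run uncoated wells alongside to confirm the improvement.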